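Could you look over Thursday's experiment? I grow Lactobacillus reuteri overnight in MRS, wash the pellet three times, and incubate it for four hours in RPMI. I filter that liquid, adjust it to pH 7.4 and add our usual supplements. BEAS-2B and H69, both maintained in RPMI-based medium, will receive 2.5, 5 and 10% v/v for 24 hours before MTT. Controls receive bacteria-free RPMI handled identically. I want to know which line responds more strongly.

Your doses are reasonable. Trouble arises when MRS reaches the wells, since a few percent can halve the BEAS-2B signal while H69 withstands about ten times as much. That forces dilutions well below 1%, even with matched controls. Your washed bacteria release their products into RPMI, so that source of injury is absent.

Run the plate as designed, including untreated wells and cell-free blanks. Subtract the blank, express each treatment as a percentage of its corresponding RPMI control, and compare the two dose responses across independent bacterial preparations.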